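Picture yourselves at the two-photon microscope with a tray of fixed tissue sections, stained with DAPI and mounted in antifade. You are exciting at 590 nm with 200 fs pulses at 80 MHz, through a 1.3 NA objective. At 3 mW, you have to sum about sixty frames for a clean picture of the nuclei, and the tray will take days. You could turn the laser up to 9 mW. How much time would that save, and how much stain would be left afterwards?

Every frame you record comes from exciting dye molecules, most of which survive and a few of which are destroyed. Signal grows as power to an exponent s, and bleaching grows as power to another exponent, b. Multiply power by r, and fading speeds up by r^b. For equal photon counts, frame number changes by r^(−s), so bleaching per finished image changes by r^(b−s).

You may want to put in two for s and three for b. That predicts 27 times faster fading and triple the dose, and you would stay at 3 mW. But bleaching exponents do not transfer reliably between dyes. For mounted DAPI under these conditions, expect b above 1 but no higher than 2, and s near 1.7. Tripling power then fades it 3–9 times faster, while your sixty frames become about ten. The dose is about 0.5–1.4 times what it was, so it is roughly unchanged.

Plan on the upper end, because saturation can begin around 7 mW. If signal rises only fivefold, the dose could reach 1.8 times.

The evidence is thin and those doses are calculated, so check them. First, take stained sections in your actual mountant. Second, measure signal per frame, S, against power at the specimen, and fit s on logarithmic axes below any flattening. Return to low power, where recovered signal means saturation and lasting loss means bleaching. Third, record decays on fresh fields at 3, 6 and 9 mW, correcting for laser drift. Fit the rate per frame, k, using initial slopes if the curves are not exponential. The slope of log k against log power is b.

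Fourth, compare k/S, your bleaching cost per photon, and choose the fastest acceptable setting. With exponential decay, N frames lose 1 − exp(−kN). Finally, inspect images at matched counts for dimming, damage and altered measurements. Measure again for another wavelength, dye, mountant or pulse regime, or for live cells.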